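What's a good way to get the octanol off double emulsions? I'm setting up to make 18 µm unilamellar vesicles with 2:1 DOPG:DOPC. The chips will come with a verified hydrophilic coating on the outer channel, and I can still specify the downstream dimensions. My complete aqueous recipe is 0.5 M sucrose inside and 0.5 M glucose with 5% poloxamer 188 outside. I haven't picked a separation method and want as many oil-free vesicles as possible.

Best answer: Most replies would warn about oil sticking to the walls, but your verified coating covers that.

Notice that you're about to optimise a removal step, in a mixture simpler than the one your surfactant dose is customary for. Removal is easily scored by how much comes off. But if the altered mixture makes the product fragile, destroying it can score just as well as cleaning it.

Specifically, you have no glycerol, and 5% poloxamer can then split vesicles as the octanol retreats. Gradients in interfacial tension may be responsible. You could tune the chip to shed oil beautifully and collect almost nothing. Reports run from near-total failure to routine success, without an established reason.

Start with a brief run containing a lumen dye and a membrane label, and score intact, filled vesicles. If there are few, amid oil droplets and background fluorescence, try dropping the poloxamer to 0.1% w/v outside, with 0.02% inside. That is a working point from one setup, as are the figures below.

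For separation, begin at 25 mg/mL lipid. Specify a channel 15 µm high, so that your droplets are slightly squeezed. Keep total flow divided by cross-section near 1 mm/s, and allow about 30 mm of length for 30 seconds of residence. For more throughput, widen the channel. If caps survive the trip, increase lipid concentration or charge before centrifuging at 2,000 × g for one minute, and avoid hard spins, which fragment vesicles.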